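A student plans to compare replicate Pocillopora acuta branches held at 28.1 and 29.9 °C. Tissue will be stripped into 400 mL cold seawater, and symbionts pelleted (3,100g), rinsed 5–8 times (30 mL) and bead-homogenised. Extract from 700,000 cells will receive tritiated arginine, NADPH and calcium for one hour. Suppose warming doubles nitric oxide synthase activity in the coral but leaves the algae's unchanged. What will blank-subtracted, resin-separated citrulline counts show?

Let's follow what reaches the assay tube. We keep the algal pellet and discard the supernatant, so we are measuring algal enzyme plus whatever host enzyme survives the rinses. That carryover wouldn't cancel between temperatures, because host activity doubles, and the blank wouldn't remove it either.

So how much would we need? If the host supplies a fraction f of the control signal, the warm-to-control ratio is 1 + f. A 20% rise needs a fifth of the control counts to be host-derived. We start by diluting into 400 mL, and if roughly 0.5 mL remains after each 30 mL rinse, five rinses dilute soluble material by a further factor of more than a hundred million. Host membranes and debris can pellet with the algae and wash out less efficiently, but nitric oxide synthase is largely soluble, and stripping and repeated resuspension disrupt most host cells. A small residue is plausible, but one supplying a fifth of the activity is unlikely.

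What else differs between the groups? Warmed branches might hold fewer symbionts, but we assay 700,000 cells from each, so that is accounted for. Different internal arginine pools could dilute the tracer unequally, but so few cells contribute little arginine, and we have no reason to expect a large shift over 1.8 °C.

We should therefore see about the same blank-subtracted citrulline counts at 28.1 and 29.9 °C. The assay reports the algae's unchanged activity, and to see the coral's doubling we would need to assay the host fraction separately.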